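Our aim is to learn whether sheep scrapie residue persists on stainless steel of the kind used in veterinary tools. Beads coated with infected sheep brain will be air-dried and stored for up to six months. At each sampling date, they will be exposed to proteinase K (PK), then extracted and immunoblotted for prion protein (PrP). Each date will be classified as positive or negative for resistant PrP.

A date will be positive if infected beads retain PrP after digestion while identically stored uninfected beads lose a clear starting signal. Free homogenates must also behave normally, with infected material shifting and uninfected material clearing. Faint bands at undigested positions will qualify, because PrP digested on steel can survive without becoming 6–8 kDa smaller. Requiring that change could understate persistence. If uninfected beads remain positive, we will titrate PK before scoring. This behavior is unconfirmed for sheep isolates, so we will establish band positions on freshly dried beads.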